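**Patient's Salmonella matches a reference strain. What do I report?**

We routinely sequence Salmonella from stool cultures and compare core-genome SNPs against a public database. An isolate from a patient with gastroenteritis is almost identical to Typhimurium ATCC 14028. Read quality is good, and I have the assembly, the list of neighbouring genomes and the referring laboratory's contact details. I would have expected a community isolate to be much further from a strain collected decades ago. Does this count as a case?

**Best answer**

Yes, provisionally, unless independent evidence points to contamination. Descendants of this common control strain turn up in patients, livestock, produce and rivers, often with core genomes identical to laboratory stocks. Stocks themselves commonly differ by a few SNPs, so no distance cutoff separates the origins. The strain may keep escaping and dying out before it diverges much, although that is an inference.

1. Allow for three possibilities: contamination or a mix-up, infection acquired in a laboratory, and infection from food, animals or the environment.

2. Call every laboratory that touched the specimen and ask which controls it actually ran, and when. Simultaneous manual handling of 14028 makes contamination more plausible. If the strain is absent from all of them, contamination is unlikely.

3. Compare the entire assembly with the reference and its neighbours, after removing contaminating DNA and sequencing controls. Engineered transposons or markers indicate laboratory origin. Newly acquired natural plasmids or prophages lean towards time outside. Most genomes of either origin have neither, so a blank search decides nothing.

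4. Examine the neighbours' sources, dates and locations, confirming important details with submitters. Recovery by independent laboratories that do not use the strain supports real circulation.

5. Have the patient asked about food, animals, laboratory work, practical classes, household contacts and transporting biological waste. A patient with no laboratory connection can still be truly infected.

6. Get a fresh specimen tested independently or, failing that, reculture the original. Sequencing the same isolate again would simply reproduce any earlier contamination.

For now, report: "This isolate belongs to a lineage found in both laboratory stocks and real infections. Its source is unresolved." Do not connect your patient to others on similarity alone.

Contamination does occur, and database proportions cannot give the odds for your specimen. Evidence of circulation is thin for other control strains, so do step 4 before treating them likewise.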